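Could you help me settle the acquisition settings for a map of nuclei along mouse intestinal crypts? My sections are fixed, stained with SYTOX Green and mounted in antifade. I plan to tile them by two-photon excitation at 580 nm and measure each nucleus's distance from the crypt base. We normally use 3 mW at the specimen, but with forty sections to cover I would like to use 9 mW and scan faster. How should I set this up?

Decide by how much fading each setting causes while collecting the same number of photons. Comparing equal numbers of frames would mislead you, because the brighter frames also collect more light.

You cannot borrow the answer from another dye. For fixed cultured cells with DAPI in hard-set antifade, excited at 590 nm within 2.5–10.5 mW, tripled power gives 3–9 times faster fading, where a cubic rule predicts 27. Neither that ceiling nor the cubic rule can be assumed for your sections. SYTOX Green at 580 nm also gains less signal from added power than DAPI does, so you may save less time than you hope.

1. Take a spare section and choose six unexposed fields with similar crypts at similar depth.
2. Set a detector gain that leaves the brightest nuclei unclipped at 9 mW, and hold it throughout.
3. Take one brief image of every field at the same low power. Record each nucleus's background-subtracted brightness as its reference.
4. Scan three fields repeatedly at 3 mW and three at 9 mW, continuing until both sets have measurably faded.
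5. For each nucleus, subtract background from every frame and keep a running total of its counts. Divide that total by its reference, so that large or strongly stained nuclei do not skew the comparison.
6. Divide its signal in each frame by its signal in the first frame of that series. Plot this remaining fraction against the scaled running total.
7. Inspect the final images for damage to the nuclei and crypt walls.

If the 9 mW curve matches or sits above the 3 mW curve and the tissue is intact, tile the forty sections at 9 mW, shortening the scan until you collect your usual counts. If it drops sooner or you see damage, map the crypts at 3 mW.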